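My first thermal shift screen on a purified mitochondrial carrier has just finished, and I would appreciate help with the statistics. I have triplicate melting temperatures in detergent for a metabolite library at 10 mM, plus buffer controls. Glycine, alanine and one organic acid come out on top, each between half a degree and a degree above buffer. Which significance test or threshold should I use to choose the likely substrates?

No test against buffer can make that choice, because it only asks whether a shift exists. Glycine and alanine can produce real increases of about 0.5–1°C at your concentration without being recognized as substrates. Their resemblance and the quiet remainder of the library do not rule this out.

The comparison you need is between proteins. Take several carriers whose known substrates are unrelated to all three hits. The phosphate and ADP/ATP carriers are a reasonable start, but avoid any whose substrate resembles your organic acid.

Assay all three compounds on every protein at 10 and 50 mM, with buffer, detergent and lipid matched. Compute ΔTm as each protein's Tm with compound minus its Tm without. If your triplicates came from one purification, add independent preparations.

Advance compounds that move your carrier while leaving the others within error, or that move it much further. Confirm those by liposome transport. If every hit stabilizes the panel similarly, expand the library. Please don't turn 1°C into a threshold, since that rough figure rests on few carriers and may change with detergent.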